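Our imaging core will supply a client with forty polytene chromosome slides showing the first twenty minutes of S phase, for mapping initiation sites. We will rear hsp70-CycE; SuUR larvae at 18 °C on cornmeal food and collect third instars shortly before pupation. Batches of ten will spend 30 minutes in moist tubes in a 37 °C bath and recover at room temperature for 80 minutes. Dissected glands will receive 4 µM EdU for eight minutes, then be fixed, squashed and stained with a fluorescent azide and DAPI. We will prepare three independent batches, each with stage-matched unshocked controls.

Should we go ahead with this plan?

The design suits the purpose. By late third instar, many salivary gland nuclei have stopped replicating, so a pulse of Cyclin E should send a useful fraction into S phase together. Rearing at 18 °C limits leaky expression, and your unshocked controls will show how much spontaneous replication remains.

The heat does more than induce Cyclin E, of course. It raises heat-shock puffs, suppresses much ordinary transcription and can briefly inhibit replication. Do you need so strong a shock, then, when the aim is a synchronous start? Larvae can survive it well while their cells resume work at different times, and a milder pulse might supply enough Cyclin E with less disruption.

That argument suggests a possibility without identifying a temperature. Limited experimental evidence from these glands indicates that the customary 37 °C tends to delay and spread S-phase entry, leaving very early nuclei scarce around your chosen time. At 35 °C, entry usually begins near 70 minutes and is largely complete by 90. Uneven recovery of transcription is a likely but untested explanation.

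Set the bath to 35 °C and keep the 30-minute pulse. Before committing the three batches, label a few larvae at 70, 80 and 90 minutes beside unshocked controls, since timing may differ in your stock. Judge the patterns, because full labelling alone does not establish synchrony. Use the first time at which most nuclei have bright sites in decondensed regions and unlabelled compact bands.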